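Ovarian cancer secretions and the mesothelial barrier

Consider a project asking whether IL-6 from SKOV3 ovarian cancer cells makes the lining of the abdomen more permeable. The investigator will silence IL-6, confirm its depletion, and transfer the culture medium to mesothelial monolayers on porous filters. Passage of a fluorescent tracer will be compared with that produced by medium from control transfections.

Most beginners would apply the medium only as collected. At that strength, however, even thorough silencing may leave the response unchanged. A 1:20 dilution works for detecting IL-8 knockdown in glioblastoma medium on brain endothelium, and is cheap to include here, although its necessity is untested.

Using equal producer numbers, assay control and silenced media in parallel, each undiluted and at 1:20, against a serum-free blank. Present both comparisons. Should tracer passage fall only in the diluted pair, adopt that dilution and test whether replacing the lost IL-6 restores it.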